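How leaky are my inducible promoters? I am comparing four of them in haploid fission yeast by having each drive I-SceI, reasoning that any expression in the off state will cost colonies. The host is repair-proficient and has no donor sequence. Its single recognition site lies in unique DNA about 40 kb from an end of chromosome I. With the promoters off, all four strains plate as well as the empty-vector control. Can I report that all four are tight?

Not yet, because a leaky promoter could give the same counts. If everything beyond the site is dispensable, a cut cell can lose the tip. Degradation may then travel tens of kilobases inward to a repeat, which recombines with a similarly oriented copy to provide a new end. The cell survives without its target, so your stocks might already be immune to cutting.

Check for essential genes beyond the site. If there are none, search inward to the first essential gene for repeats shared with chromosome ends. Rescue on chromosome I is plausible but not established, so test several colonies by PCR at the site and at intervals extending tens of kilobases inward, and sequence any junctions.

To measure leak by survival, rebuild with the site at lys1, which has essential genes on both sides, avoiding flanking direct repeats. Confirm that full induction cuts and kills. Then introduce each construct afresh and divide off-state colony yield by the empty-vector yield, normalizing to the same ratio in a no-site host. Lower values indicate more leak.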